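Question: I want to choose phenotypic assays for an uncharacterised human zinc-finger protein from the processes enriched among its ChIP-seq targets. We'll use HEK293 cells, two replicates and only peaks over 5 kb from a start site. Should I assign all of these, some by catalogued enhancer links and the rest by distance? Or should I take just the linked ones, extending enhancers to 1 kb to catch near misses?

Best answer: Your options differ in what happens when a database has nothing to say. Demanding documentation sounds rigorous, but if the records are sparse, it removes many true observations. A test that adds up evidence over many items can suffer more from that loss than from some wrong labels.

Enhancer catalogs are that sparse. Your second option would discard much of the protein's real binding, so processes it regulates could miss significance, and you'd never order the assays for them.

Take the first option. Link maps outperform nearest-gene assignment for enrichment only when the nearest gene fills in wherever links are missing. Pool DNase sites and CAGE enhancers across cell types, and connect them to genes using the union of ChIA-PET contacts, CAGE correlations and DNase correlations. Keep their original boundaries, since in practice the 1 kb extension worsens results much more often than it improves them. Then give every leftover distal peak to the nearest start site, and run a test that corrects for assigned sequence length, such as Poly-Enrich.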